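An inhibitor that reaches two processes reports their combined effect under one name.

Neurophysiologists measure a sodium leak as the current that gadolinium blocks. When external calcium and magnesium fall, however, gadolinium appears also to block an opposing current. Near resting voltage the two partly cancel, making the leak look too small.

Embryologists use Smad6 to inhibit BMP, a patterning signal in sea urchins. Slightly too much also suppresses responses to Nodal, probably through related machinery. Both signals restrain the same tissue, so BMP's role looks too large.

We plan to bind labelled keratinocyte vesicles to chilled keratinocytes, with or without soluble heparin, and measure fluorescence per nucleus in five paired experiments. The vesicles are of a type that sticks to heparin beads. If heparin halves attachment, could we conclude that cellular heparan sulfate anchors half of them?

Again, one subtraction would define a contribution. Heparin corresponds to gadolinium or Smad6, and its other binding partners, or perhaps vesicle clumping, to the second process. We could end up calling an obstacle an anchor. Here, though, no voltage or dose is known to restore selectivity.

Heparan sulfate can hinder attachment despite heparin inhibition: in fibroblasts, digesting either surface can double binding or more. Reports are mixed, so for keratinocytes this is a suspicion to test. Compare heparinase I and III digestion with mock treatment, verify removal, and keep detection linear up to five times control. Infer an anchor if binding falls, and a barrier if it rises.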